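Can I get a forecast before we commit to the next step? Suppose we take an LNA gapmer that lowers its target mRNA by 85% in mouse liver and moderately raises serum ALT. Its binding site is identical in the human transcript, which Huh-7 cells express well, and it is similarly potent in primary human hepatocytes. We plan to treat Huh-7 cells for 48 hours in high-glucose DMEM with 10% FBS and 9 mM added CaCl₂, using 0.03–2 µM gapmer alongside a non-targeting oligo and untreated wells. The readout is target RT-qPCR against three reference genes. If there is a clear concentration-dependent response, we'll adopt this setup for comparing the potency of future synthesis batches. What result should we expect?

The gapmer lowers its target by 85% in mouse liver, matches the human transcript and works in primary human hepatocytes. Sequence mismatch and an inaccessible binding site are therefore unlikely problems. Huh-7 cells express the target well and have RNase H1, which leaves delivery as the main question.

Hepatoma lines take up naked oligonucleotides much less productively than primary hepatocytes, so in ordinary medium I would worry about a flat curve at 48 hours. Here, however, 9 mM calcium is added to medium containing phosphate and serum. That should generate fine calcium phosphate particles that promote productive uptake, while the serum restrains coarse precipitation. DMEM with 10% FBS suits this mechanism, and two days is ample for cleavage to lower the message.

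The ALT rise could reflect unintended transcript cleavage or protein binding, and better delivery might expose some toxicity near 2 µM. Still, moderate injury in a mouse does not imply widespread cell death across this range, and intended knockdown should appear at lower concentrations. Three reference genes make a normalization artifact unlikely, while the non-targeting oligo in the same medium accounts for general effects of calcium and backbone chemistry.

The range could also sit somewhat high for a potent compound, with substantial knockdown already at 30 nM. That would weaken the potency estimate, but a nearly seventyfold span should still show a gradient.

I expect clear, concentration-dependent knockdown, reaching roughly 70 to 90% at the top concentrations, with a half-maximal effect in the tens to low hundreds of nanomolar and little change with the non-targeting oligo. I would proceed, expecting to adopt the setup, and keep an aliquot of this batch as a reference on every future plate, because calcium-assisted uptake can vary with serum lot and medium preparation. I am quite confident about the response itself, at around six chances in seven, and less sure where its midpoint will fall.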